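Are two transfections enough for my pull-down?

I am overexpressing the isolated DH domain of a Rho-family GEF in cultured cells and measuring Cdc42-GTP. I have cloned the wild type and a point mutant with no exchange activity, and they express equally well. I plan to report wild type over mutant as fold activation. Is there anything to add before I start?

Add a tag-only transfection, because your mutant might activate Cdc42 too. Non-muscle myosin II restrains Dbl-family GEFs through their DH domains, and a dead fragment can apparently knock the endogenous ones loose. Your ratio could then be one even though both constructs raise activity. Calculate pulled-down over total Cdc42, and normalize both constructs to the tag. If both rise, immunoprecipitate the endogenous GEF using an epitope outside its DH domain, and look for less myosin IIB per GEF. Reports are mixed, so verify this in your own line.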